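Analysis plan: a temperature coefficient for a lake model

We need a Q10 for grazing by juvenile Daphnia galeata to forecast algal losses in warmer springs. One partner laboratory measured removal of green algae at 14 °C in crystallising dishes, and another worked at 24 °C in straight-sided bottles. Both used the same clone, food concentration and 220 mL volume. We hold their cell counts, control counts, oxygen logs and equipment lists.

These counts come from animals swimming and feeding in a confined space, so each rate reflects the container as well as the temperature. Water that is deeper relative to its width slows swimming and reduces clearance, even when oxygen and grazer-free counts are unaffected. If the warm bottles were narrower, a direct comparison would probably understate Q10.

We will first recover water depth and internal diameter and calculate their ratio for each laboratory. Clearance will be F = V × ln(Cc/Cg)/(Nt), for volume V, final control and grazed densities Cc and Cg, N animals and time t. Because the temperatures are ten degrees apart, Q10 is the warm rate divided by the cool rate, but we will accept it only from matching geometries.

If the ratios differ, these data cannot separate shape from temperature. We will then run both vessels at both temperatures, with about six grazed replicates and six controls per combination, keeping body size, stocking, food and mixing equal. We will estimate Q10 within each shape and carry any disagreement into the forecast as uncertainty.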